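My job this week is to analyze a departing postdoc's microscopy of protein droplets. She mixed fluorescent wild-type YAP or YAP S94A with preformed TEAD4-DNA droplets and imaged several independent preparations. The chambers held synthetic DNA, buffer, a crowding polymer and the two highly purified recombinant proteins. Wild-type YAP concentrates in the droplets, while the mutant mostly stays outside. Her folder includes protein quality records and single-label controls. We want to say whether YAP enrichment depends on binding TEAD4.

The step that matters most is comparing wild type and mutant at matched concentrations, because that comparison can answer the question here.

I did pause over the mutant. S94A becomes ambiguous when several partners are available to the altered surface. In mammary cells it also weakens association with SRF, and it can eliminate responses that TEAD depletion would enhance. For a cellular phenotype, I would make TEAD knockdown with wild-type YAP the main experiment. But the only proteins in these chambers are YAP and TEAD4. No extract supplies SRF or an unknown factor, so I can proceed with the standard analysis.

1. I will check her records for comparable purity, solubility and labeling of the two YAP preparations, since damaged protein could fail to enter droplets for trivial reasons.
2. I will pair chambers with the same protein, DNA, salt and polymer concentrations, imaged after the same incubation with the same settings.
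3. I will use the single-label controls to correct bleed-through, and exclude saturated images.
4. I will outline droplets independently of the YAP signal, so that those containing little mutant are still counted. Droplets too small to resolve will be excluded by one rule throughout.
5. I will calculate enrichment as (YAP intensity inside − background) / (YAP intensity outside − background), taking background from a chamber without fluorescent YAP. A value of one means no enrichment.
6. I will average within each independent preparation and compare the two proteins across preparations, since droplets sharing a chamber are not independent replicates.

If the measurements bear out what the images suggest, I will write that YAP enrichment in these reconstituted droplets depends on its binding to TEAD4. That statement needs no knockdown or search for other partners, so I can start on the images this afternoon.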